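Rounded cells and a few small fibres are what a dish of C2C12 muscle precursors yields after polymer transfection in suspension. Transfected as an attached layer, the same cells fuse much better. Detachment and concentrated polymer possibly stress them. More generally, even a recommended procedure can produce behaviour that is easily mistaken for the cells' own character.

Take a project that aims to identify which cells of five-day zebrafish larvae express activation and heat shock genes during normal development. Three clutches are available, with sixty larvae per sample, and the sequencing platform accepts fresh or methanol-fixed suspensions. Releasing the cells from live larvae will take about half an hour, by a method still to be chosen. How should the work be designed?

The cells will be alive through a harsh step immediately before their normal state is assessed, and they need only minutes to respond. Dissociation corresponds to suspension transfection, and stress RNA to the rounded cells. Expression will read high, and development may get the credit. Unlike the muscle cells, however, these cannot be left attached.

Nor does chilling supply a clean baseline. Larvae digested on ice still express new heat shock RNA, as well as cold-specific transcripts, so a match between warm and cold digests does not certify native expression.

Instead, record synthesis during whichever digest is chosen. Include 10 mM 4-thiouridine for the 30 minutes, excluding light. Prepare an unlabelled digest for background, and homogenise intact larvae labelled for the same time to identify genes that normally turn over rapidly. Fix the dissociated cells in 80% methanol, add 10 mM iodoacetamide overnight at room temperature, and quench with DTT. After sequencing, remove molecules carrying at least two T-to-C conversions, recluster with identical settings, and check which activated populations disappear.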